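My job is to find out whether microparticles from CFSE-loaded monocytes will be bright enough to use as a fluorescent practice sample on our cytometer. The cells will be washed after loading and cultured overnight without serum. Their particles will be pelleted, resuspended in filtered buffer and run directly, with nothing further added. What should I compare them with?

Bovine vesicles would be the obvious nuisance, but there is no serum to supply them.

I will be judging small particles by a shift over a blank, which can mislead when the shift is taken to identify a molecule. That error needs a probe that is supposed to recognise one target but also sticks elsewhere. Antibodies do this on microparticles, making absent antigens seem present.

My particles never meet an antibody, though, and I am making no claim about an antigen. Dye counts towards brightness whichever protein it is attached to.

An ordinary unstained sample will therefore do. I'll leave half the cells unloaded, prepare particles from both halves alike, acquire them at the same settings and see how well the green fluorescence separates them.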